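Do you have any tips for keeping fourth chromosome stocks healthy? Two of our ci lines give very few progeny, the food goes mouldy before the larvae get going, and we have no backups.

The mould is most likely winning because there are too few larvae to work the food, so concentrate the flies. Put as many healthy adults as you can, ideally 15 to 20 females and 10 males, in one narrow vial of fresh food. Score the surface, add a few grains of dry yeast, and keep them at 22 to 25°C and about 60 percent humidity. Avoid 18°C and minimise CO2 until they recover.

Tip the parents every three or four days and keep every old vial, since these become your backups. Frequent transfers also dilute the spores they carry. Check that the food contains fresh Tegosept, usually around 0.15 to 0.2 percent, plus about 0.4 to 0.5 percent propionic acid. If mould appears, lift out the larvae or pupae, rinse them and move them to a clean vial. For persistent contamination, collect eggs, treat them with half-strength household bleach for two minutes and rinse well. Look for mites too, and keep these vials apart from your other stocks.

As insurance, cross a few males from each line now to virgins from a vigorous stock with a dominantly marked fourth chromosome, such as eyD. Choose a marker you can distinguish from your allele, and avoid ciD for routine maintenance because it is itself a ci allele. The fourth essentially doesn't recombine, so you can recover your chromosome intact while replacing a tired background. Verify the rebuilt stock by phenotype or PCR, since nondisjunction can give flies an extra fourth that masks the allele.

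If numbers stay low on clean food, look at the eggs. Few eggs, or many unhatched ones, point to fertility or lethality, and outcrossing is your best remedy, though a balanced lethal stock normally loses half its offspring. Once they recover, keep three copies on staggered schedules in two incubators. Meanwhile, ask the source lab or Bloomington whether they hold replacements.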